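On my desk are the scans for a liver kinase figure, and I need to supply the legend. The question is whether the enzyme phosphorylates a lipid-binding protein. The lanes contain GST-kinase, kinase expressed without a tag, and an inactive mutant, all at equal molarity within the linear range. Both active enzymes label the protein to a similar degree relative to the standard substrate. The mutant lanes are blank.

I would hesitate if the GST fusion were my only source of activity, because such a preparation can label an extra substrate while passing the ordinary controls. That would call for cleaving or swapping the tag and comparing both substrates. But the untagged enzyme is already on these scans, and it shows the same preference under the same conditions. GST cannot be what enables the labelling, so I have no extra experiment to request. My legend will say that the kinase directly phosphorylates the lipid-binding protein in vitro.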